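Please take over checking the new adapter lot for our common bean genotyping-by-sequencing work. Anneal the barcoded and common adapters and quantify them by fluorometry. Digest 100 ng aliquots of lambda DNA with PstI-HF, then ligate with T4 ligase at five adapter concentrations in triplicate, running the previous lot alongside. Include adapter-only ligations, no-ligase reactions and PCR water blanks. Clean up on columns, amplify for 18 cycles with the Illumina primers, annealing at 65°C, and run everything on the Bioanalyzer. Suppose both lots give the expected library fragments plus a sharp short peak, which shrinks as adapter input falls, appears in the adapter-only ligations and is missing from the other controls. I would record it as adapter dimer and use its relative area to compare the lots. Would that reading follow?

An adapter entering this ligation can join a lambda fragment, join another adapter through its PstI overhang, or remain free, so we should ask which route could give a sharp short peak. Free adapter might survive the column and be extended during PCR, but that product would also appear without ligase. Primer dimer should appear in the water blanks. A small lambda fragment could give a sharp peak, but it could not appear in ligations containing no lambda.

We are left with something that needs ligase, needs no insert and declines with adapter input, which is how adapter dimer behaves. We might wonder whether the adapters carry the phosphates needed to join each other, but dependence on ligase already indicates that some ends can be joined. Contaminating amplicon in an adapter stock would not need ligase, and a Bioanalyzer marker would show in every lane.

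Next we ask how much dimer reaches the trace. The column will lose some because it is short, dimers with identical ends tend to fold back and amplify poorly, and PCR favours the remaining short products over long lambda fragments. Eighteen cycles may also compress differences. Relative area therefore does not give the fraction of adapter that dimerised in the tube. However, we want to compare how much amplifiable dimer each lot leaves in a finished library, and both lots pass through the same steps side by side. Fluorometry matches their inputs, the five concentrations should expose saturation, and the expected fragments show that both lots ligate. Bean DNA will offer a different number of PstI ends, which affects the best working concentration but does not undermine a comparison on lambda.

I am confident that the risk of misidentifying this peak is low, and reasonably sure that the shared losses will not distort the ranking. Go ahead as planned, recording it as adapter dimer and comparing its relative area between lots at matched adapter inputs.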